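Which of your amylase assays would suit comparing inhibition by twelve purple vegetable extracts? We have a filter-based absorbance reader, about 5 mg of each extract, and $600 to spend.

I'd choose a CNPG3 chromogenic assay with porcine pancreatic amylase, read kinetically at 405 nm. It uses a common filter and very little extract, and measuring rates removes most of the constant background from purple pigments. Buying enzyme, substrate and acarbose separately should fit within $600, though check current prices. Kits can run out quickly once you count controls.

Dissolve about 2 mg of each extract at 20 mg/mL in water or minimal DMSO. Screen at 30, 100 and 300 µg/mL in triplicate 100 µL reactions, keeping DMSO matched and below 2%. Preincubate with enzyme for ten minutes at pH 6.9 with chloride present, add CNPG3 to 1 mM, and read for ten minutes. Include uninhibited controls, acarbose and enzyme-free blanks at every dose, since anthocyanin colour drifts near neutral pH. Then run full curves on the best extracts.

Black carrot extracts can inflate rates despite blanks, hiding inhibition, possibly by intensifying the product's colour. Yours may not, so compare chloronitrophenol standard slopes with and without each extract. Before ranking any as inactive, check it non-optically, perhaps on a borrowed titration calorimeter.

If pigment overwhelms the reading, or you want confirmation on starch, use a dyed starch assay, provided you have its filter, typically 590 to 620 nm, and run colour blanks. DNS at 540 nm is cheap, but needs boiling and responds to sugars in the extracts, so it suits purified samples better.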